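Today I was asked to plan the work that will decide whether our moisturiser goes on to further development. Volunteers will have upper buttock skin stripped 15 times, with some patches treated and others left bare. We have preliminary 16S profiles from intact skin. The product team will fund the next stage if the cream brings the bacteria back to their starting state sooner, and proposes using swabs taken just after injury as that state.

This funding decision could end up resting on contaminants. Fifteen strips generally leave no detectable bacterial DNA, so distances from those swabs could hide a real benefit.

I will keep 15 for wounding, with one patch per treatment per visit. Baselines will come from individual patches on the opposite buttock at 0, 5 and 10 strips. Then I can compare how quickly treated and bare wounds approach each person's surface and 10-strip profiles.

Other groups' results vary, so whoever runs this must first confirm by qPCR that 10-strip swabs exceed blanks.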